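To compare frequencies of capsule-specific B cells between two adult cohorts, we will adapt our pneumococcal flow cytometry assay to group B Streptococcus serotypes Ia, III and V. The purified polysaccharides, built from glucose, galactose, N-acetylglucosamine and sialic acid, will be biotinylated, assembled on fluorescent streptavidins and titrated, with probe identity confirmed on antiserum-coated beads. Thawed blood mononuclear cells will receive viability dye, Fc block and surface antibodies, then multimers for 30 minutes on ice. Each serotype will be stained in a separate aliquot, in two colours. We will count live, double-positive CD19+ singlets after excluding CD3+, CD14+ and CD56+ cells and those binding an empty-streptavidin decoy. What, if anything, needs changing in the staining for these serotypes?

Most of this should carry over. Two colours reject fluorochrome binders, the decoy catches streptavidin binders, and separate aliquots stop related serotypes competing. Biotinylation could damage epitopes, but the antiserum beads give reasonable reassurance there.

What's chemically new, though? These three capsules carry terminal α2,3-linked sialic acid, which pneumococcal capsules lack. So could a cell bind them without using its antigen receptor? Siglecs recognize sialic acid, and a multimerized polysaccharide offers plenty of avidity, even on ice. Your exclusion channel removes monocytes and NK cells, but B cells have Siglecs too. The obvious one, CD22, strongly prefers α2,6 linkages, so that worries me less. Siglec-10 and Siglec-5 can accept α2,3, though, and can be present on B cells. The cells' own glycans partly mask them, but that masking varies with activation.

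Would anything in the panel catch this? A cell binding through Siglecs would take up both colours and ignore empty streptavidin, so it would pass as specific. Fc block wouldn't stop it, and beads can't reveal it. With true cells perhaps around one in ten thousand, very little background would matter. And if your cohorts differ in B-cell subsets or activation, it could look like a difference in immunity.

We can't just remove the sialic acid, because it shapes the epitopes, particularly for type III. Competing with unlabelled capsule wouldn't settle it either, since that blocks both kinds of binding.

So I'd add a preincubation with blocking antibodies against the B-cell Siglecs, including 5 and 10, before the multimers. Then, before committing the cohorts, I'd test a few donors from each with and without that block, including an unrelated α2,3-sialylated multimer. You want its binding down at background while a distinct capsule-binding population remains.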